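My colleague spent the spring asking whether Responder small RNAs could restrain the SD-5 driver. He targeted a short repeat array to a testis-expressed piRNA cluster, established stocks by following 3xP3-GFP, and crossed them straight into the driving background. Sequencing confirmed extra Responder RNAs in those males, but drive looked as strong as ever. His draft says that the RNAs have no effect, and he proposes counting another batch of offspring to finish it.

My review is that more offspring cannot settle this. The GFP cassette still occupies the cluster, where its strong promoter might yield detectable but nonfunctional RNAs. Support for this possibility is slim, but he can test it cheaply. He should edit out the cassette, check by PCR that the array survives, and measure drive again against both original and parental stocks. The edited line should determine his claim. He should also raise the RNAs from Responder itself, crediting a Kipferl knockout only if replicated testis sequencing shows more Responder small RNAs in the genotype he scores.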